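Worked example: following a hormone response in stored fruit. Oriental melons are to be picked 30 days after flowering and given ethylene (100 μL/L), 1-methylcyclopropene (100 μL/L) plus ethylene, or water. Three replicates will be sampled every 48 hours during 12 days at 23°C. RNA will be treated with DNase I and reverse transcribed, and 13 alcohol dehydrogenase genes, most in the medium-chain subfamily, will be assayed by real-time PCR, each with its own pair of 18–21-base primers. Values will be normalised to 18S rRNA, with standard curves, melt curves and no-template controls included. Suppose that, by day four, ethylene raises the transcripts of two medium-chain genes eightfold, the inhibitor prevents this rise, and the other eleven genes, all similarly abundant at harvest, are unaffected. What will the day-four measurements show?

My first question is whether primers for an unchanged gene could pick up one of its induced relatives, since most of these genes share a subfamily. The transcripts start at similar abundance, so I can size that up. If a primer pair detected an induced relative at 1% of the efficiency for its own target, an eightfold induction would lift its reading by only about 7%. To produce a false doubling, it would need to detect that relative at about one sixth of its proper efficiency.

That would require both primers to bind the wrong transcript well. Members of a subfamily can share a protein fold while differing considerably in nucleotide sequence, and a few mismatches in an 18–21-base primer, especially near the 3′ end, usually suppress amplification strongly. Nearly identical duplicates could defeat this, but nothing here points to them, and no transcript is abundant enough to magnify a small leak. Melt curves would also reveal many mixed products, though not all. I don't expect cross-priming to change the pattern.

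I also wonder about 18S, which is far more abundant than the targets and has to be measured within its standard curve. Could ripening shift it enough to matter? Hiding the response would take a change approaching eightfold, which is implausible for RNA that makes up a large, fairly steady share of the total. Any smaller drift would move all thirteen genes together and leave the two responders standing out.

So on day four I expect the two responsive genes to read about eightfold higher in ethylene-treated fruit than in the water controls, equivalent to roughly three cycles earlier after normalisation. With 1-methylcyclopropene plus ethylene, they should stay near the control level, or somewhat below it if the fruit's own ethylene contributes to control expression. The other eleven should read about the same across treatments.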